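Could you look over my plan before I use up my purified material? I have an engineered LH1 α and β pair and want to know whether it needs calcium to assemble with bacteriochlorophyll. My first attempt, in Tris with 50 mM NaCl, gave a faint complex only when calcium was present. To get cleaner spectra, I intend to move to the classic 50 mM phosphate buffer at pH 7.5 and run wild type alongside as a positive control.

Stay with Tris and take out the NaCl. A barely stable pair may stop assembling without calcium at an ionic strength around 0.06 M, roughly where you started. Phosphate would take you to about 0.12 M and precipitate calcium too. Wild type could still look perfect there, giving you false confidence.

1. Aim near 0.02 M, using I = ½Σcz² over the molar concentrations and charges of all ions, chelators included.
2. Make 100 mL of buffer from 435 mg Tris base and 221 mg Tris hydrochloride. This contributes about 0.015 M, provided you do not back-titrate.
3. Combine your matched pair with pigment, and dilute octyl glucoside from 0.9% through 0.75% to about 0.64%, watching for the strongest B820 subunit band.
4. Prepare an untreated portion, one with 5 mM CaCl₂, and a salt control with 15 mM NaCl. Cool them to 4 °C.
5. Measure complex against free pigment. Any calcium-free LH1 rules out a strict requirement, whereas its absence describes only those conditions.

These salt limits have little evidence behind them, so save some material for a rising NaCl series.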